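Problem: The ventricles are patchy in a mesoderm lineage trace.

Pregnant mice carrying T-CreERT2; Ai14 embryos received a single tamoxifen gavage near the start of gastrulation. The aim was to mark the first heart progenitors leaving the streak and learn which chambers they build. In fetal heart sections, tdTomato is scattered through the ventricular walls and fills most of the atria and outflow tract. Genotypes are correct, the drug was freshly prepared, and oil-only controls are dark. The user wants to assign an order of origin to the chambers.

Likely cause: Recombination depends on the amount of Cre in each cohort as well as on dose time. After gavage at about 0.08 mg/g, activity begins within two hours and lasts at least a day. Ventricular progenitors leave while T is weak, and atrial and outflow progenitors leave hours later, when it is stronger. An early dose can therefore label the later cells about three times more completely. Patchy ventricles imply neither a late origin nor a small contribution.

Remedy: Step 4 is the one that establishes the order.

1. Stain mid-to-late streak and no-bud to early-bud embryos together for the oestrogen receptor domain. Image them identically and measure nuclear intensity. A rise predicts bias towards later cells.
2. Confirm onset by nuclear Cre and PCR for the recombined allele. Dose before T switches on to obtain a lower bound on persistence.
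3. Restrict mating to two hours, call that E0, and stage parallel litters by morphology, since embryos of equal age still differ.
4. Delay the dose in successive litters. At E12.5, divide labelled myocardial area by total myocardial area for each chamber, and compare within hearts. The first chamber to go dark comes from the first cells to leave. Start with E7 plus 7 hours, which should largely spare the ventricles, and E7 plus 11 hours, when atrial and outflow label should also be fading.
5. If the early cells themselves must carry label, induce Foxa2-CreERT2 at E6 plus 21 hours. This spares atria, but expect only about a tenth of the ventricle to be marked, some blank hearts, and label in outflow tract, endoderm and axial mesoderm. Confirm atrial exclusion after the atria have formed.

Cautions: Dosing at E5 yields sparse label, and neither this nor a lower dose is proven to exclude later mesoderm. These timings rest on limited evidence at one dose, and the Cre explanation is correlative, so pilot them in your colony.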